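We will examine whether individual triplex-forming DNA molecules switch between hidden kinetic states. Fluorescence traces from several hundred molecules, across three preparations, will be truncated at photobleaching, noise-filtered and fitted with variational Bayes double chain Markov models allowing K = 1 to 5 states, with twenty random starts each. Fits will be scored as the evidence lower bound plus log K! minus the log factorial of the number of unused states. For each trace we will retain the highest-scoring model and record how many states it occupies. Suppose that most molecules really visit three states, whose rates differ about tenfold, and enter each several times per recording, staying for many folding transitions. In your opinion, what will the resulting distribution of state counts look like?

The first question is whether the scoring rewards unnecessary states. A variational fit usually describes just one of several equivalent labellings, and adding log K! accounts for the others. Permuting unused states produces no new solution, so subtracting their log factorial is the appropriate adjustment. With three occupied states, the correction is log 6 for K = 3, log 24 for K = 4 and log 60 for K = 5. The largest advantage is only about 2.3 natural log units, offset by the lower bound's penalty for the larger model. Even if that model wins, the recorded count remains three, because occupied states are being counted. Actually occupying a fourth state means paying for additional rate parameters with little gain in likelihood, which should seldom succeed.

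The second question is whether each trace holds enough information to separate three states. A tenfold rate difference supplies roughly one or more log units of evidence per dwell. Many folding transitions per visit, over several visits, therefore give tens to hundreds of units, generally exceeding the cost of a real third state. Early photobleaching will hide a state in some molecules, but most are stipulated to visit all three repeatedly within the recording. Twenty starts also make persistent trapping in a poor fit unlikely.

Noise filtering could erase the fastest transitions if their dwells approached the frame time. However, it would have to remove most of them to close a tenfold gap, and nothing given suggests such poor time resolution.

The distribution should have a clear peak at three occupied states, with a smaller share at one or two from short or less informative traces and few at four or five. The winning K may sometimes exceed three without shifting that peak.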